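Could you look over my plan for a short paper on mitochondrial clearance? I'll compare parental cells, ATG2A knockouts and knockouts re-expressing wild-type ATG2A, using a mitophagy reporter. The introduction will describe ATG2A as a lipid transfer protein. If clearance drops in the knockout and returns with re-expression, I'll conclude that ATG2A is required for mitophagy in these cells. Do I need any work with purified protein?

Run the three cell lines as planned, with no purified-protein work. A tethering check matters when someone uses a transfer-deficient mutant's failed rescue to argue that lipid transfer is required, since those mutants are expected to tether poorly in vitro as well. Your comparison removes and restores the whole protein, and your claim holds whichever activity is responsible. Quantify the reporter across independent experiments and confirm knockout and re-expression as usual. If wild type reverses the loss of clearance, conclude that ATG2A is required for mitophagy in these cells.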